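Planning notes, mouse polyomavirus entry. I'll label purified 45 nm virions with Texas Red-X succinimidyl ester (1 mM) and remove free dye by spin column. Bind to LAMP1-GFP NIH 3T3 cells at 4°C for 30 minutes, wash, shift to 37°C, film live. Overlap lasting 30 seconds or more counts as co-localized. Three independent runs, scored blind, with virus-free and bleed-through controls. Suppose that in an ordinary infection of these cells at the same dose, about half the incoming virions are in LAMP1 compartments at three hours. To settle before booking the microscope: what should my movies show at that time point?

Let's follow a labelled virion and ask whether it goes where an unlabelled one would. The ester reacts with exposed lysines on the capsid, so heavy labelling could hinder ganglioside binding or make particles clump. To shift our answer much, it would have to reroute a substantial share of the particles that bind. Each dye is under a kilodalton, while the capsid has 360 copies of VP1 and attaches through many sites at once, so losing a few should matter little. The 1 mM describes the reaction mixture, in which some ester hydrolyses, and doesn't itself imply a smothered capsid. Particles unable to bind also leave in the wash. Comparing infectivity with mock-labelled virus would check the batch, but we have no particular reason to expect altered trafficking.

Now we ask whether we can still see the virion when it arrives. Late endosomes and lysosomes are acidic, but Texas Red stays fluorescent at that pH. In the usual LAMP1-GFP construct, GFP sits on the cytosolic tail, away from the acid. Both signals should therefore survive.

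Finally, a 45 nm particle appears as a spot roughly 250 to 300 nm wide, so a virion beside a vesicle can look as though it is inside. That could inflate our count somewhat in the crowded region near the nucleus. Elsewhere, the 30-second rule removes most chance encounters, because unrelated objects drift apart while an enclosed virion travels with its vesicle.

At three hours, then, we should see roughly half of the incoming red particles overlapping LAMP1-GFP compartments for at least 30 seconds, often moving with them or sitting within green rings. The rest will be in other locations, such as earlier endosomes or the endoplasmic reticulum. We can book the microscope with the plan as it stands.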